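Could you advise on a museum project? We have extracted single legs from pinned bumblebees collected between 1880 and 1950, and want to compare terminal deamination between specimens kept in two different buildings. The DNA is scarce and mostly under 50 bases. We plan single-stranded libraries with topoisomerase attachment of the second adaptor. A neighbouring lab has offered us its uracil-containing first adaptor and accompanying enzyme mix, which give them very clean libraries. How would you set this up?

Replace the uracil in that adaptor with a dSpacer, a stable abasic analogue, and decline the enzymes. The mix is presumably UDG and APE 1, which remove dimers but also cleave deaminated bee DNA. Even when added after copying, they can flatten the 3′ C-to-T curve without disturbing the 5′ curve, yield or mapping rate. Your storage comparison would then partly measure the preparation.

Order the adaptor short, HPLC-purified and 5′-phosphorylated, with the substitution near its 5′ end. After ligating it, copy with Taq, join the second adaptor and clean up. Use a uracil-tolerant polymerase for PCR, starting with five minutes at 72°C to fill the nick before the first denaturation.

Single legs may yield so little DNA that dimers reappear, since dSpacer is weaker than digestion there. Find that threshold by diluting an expendable extract, and use a blank to verify suppression without APE 1.

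This advice rests on sparse evidence from ancient DNA, so sequence a small pilot and inspect C-to-T from each end separately before comparing buildings.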